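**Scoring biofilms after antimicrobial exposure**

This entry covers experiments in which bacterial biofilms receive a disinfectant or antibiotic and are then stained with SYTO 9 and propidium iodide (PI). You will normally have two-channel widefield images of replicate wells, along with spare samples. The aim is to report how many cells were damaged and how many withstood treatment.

1. Record the green fraction as a ceiling on survival among imaged cells and the red fraction as a floor on damage. PI cannot remove SYTO 9 bound at the cell boundary, so damaged cells apparently lacking nucleic acids persist as green rings. Widefield images make these resemble live cells.
2. Examine the green cells by structured illumination in treated, untreated and killed samples, because you must distinguish rim from interior. Repeat for each species, treatment and dye concentration, since the evidence is qualitative and differs among labs.
3. Inspect the channels separately to reveal double staining. Tally green interiors without PI as I, red interiors regardless of rim as R, and empty green rings as H.
4. Report I/(I+R+H) as the intact fraction. Accepting rings as live would multiply it by 1+H/I.
5. Confirm rings by imaging one field after DAPI, then PI, then SYTO 9, which goes last because 405 nm light excites it too. Empty cells should appear only in the final image.
6. Withdraw both limits if red shells often surround green interiors, because extracellular nucleic acids bias counts the opposite way.
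7. Plate parallel samples, because intact cells may not be viable.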